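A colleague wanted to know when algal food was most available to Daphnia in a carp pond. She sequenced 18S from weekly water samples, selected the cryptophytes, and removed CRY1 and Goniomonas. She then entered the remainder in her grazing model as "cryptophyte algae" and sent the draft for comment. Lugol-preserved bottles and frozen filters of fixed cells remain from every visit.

The food term should be rebuilt from cells seen to contain chloroplasts. Removing the two known heterotrophic groups leaves other plastid-free cryptophytes, which can be abundant and whose reads apparently receive the names of photosynthetic genera. Daphnia may eat these too, but the model would credit their carbon to algae, possibly in weeks when algae were scarce.

She should settle the Lugol samples, then count and measure the chloroplast-bearing cryptophytes. Cells per milliliter times mean cell volume, summed over taxa, gives the biovolume to use in the model.

On the frozen filters, she should label cryptophytes by CARD-FISH, an amplified fluorescent hybridization, using the CryptoB probe and a DAPI counterstain. After confirming that known phototrophs still fluoresce following processing, she can score each labeled cell for chloroplast autofluorescence and enter the cells without it as a separate food pool.

A fixed discount on the reads would fail because the pigmented fraction changes over time. Evidence for the hidden cells is still narrow, and her filters will show whether they matter in this pond.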